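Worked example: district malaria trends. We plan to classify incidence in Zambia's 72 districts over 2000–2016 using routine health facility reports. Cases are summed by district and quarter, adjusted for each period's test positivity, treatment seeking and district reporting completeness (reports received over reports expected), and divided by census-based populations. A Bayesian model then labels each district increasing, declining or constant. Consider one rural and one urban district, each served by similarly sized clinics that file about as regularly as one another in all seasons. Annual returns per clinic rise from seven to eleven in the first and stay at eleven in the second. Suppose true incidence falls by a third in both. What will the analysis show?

Reported cases depend on both true incidence and the share of returns filed. Assuming monthly returns, rural completeness rises from 7/12 to 11/12, while urban completeness stays at 11/12. With true incidence falling to two thirds of its starting value, the unadjusted rural rate changes by 2/3 × 11/7, or about 1.05, and the urban rate by 0.67. The concentration of missing reports in the rural district would therefore make it look roughly constant while the urban district improved.

The planned analysis, however, divides by each district's completeness in each period. For a true starting rate of 100, the rural reports capture about 58 initially and 61 at the end. Dividing by 7/12 and 11/12 restores 100 and 67. The urban reports capture about 92 and 61, which also become 100 and 67. The geographical difference in reporting is removed.

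That correction could fail if the missing returns represented very different caseloads from those received, as would happen if a large hospital always reported while small posts did not, or if returns lapsed mainly during the rains. To erase the rural decline, the early returns would have to carry only about two thirds of the average caseload per clinic-month. Here the clinics are similar in size and file about equally regularly in all seasons, so the fraction of reports received closely matches the fraction of cases captured. The early rural estimates will be somewhat noisier, but not systematically shifted.

The analysis should therefore show adjusted incidence falling by about a third in both districts and, with 68 quarters of data and ordinary malaria case counts, label both as declining. The improvement in rural reporting will not create a false rural–urban contrast.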